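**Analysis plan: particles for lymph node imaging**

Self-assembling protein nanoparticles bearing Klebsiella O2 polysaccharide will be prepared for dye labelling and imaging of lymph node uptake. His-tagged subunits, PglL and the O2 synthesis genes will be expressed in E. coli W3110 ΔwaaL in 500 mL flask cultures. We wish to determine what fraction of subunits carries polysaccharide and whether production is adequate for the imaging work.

Host choice will be settled before particles are purified. Removing waaL leaves the native wbbH-wbbL block, which suppresses O2 attachment by PglL. Its deletion can increase conversion from around one subunit in ten to around nine in ten. Because certain other systems perform well without this change, we will begin with a baseline.

Induced whole-cell lysates, with and without PglL, will be examined on an unsaturated anti-His Western blot. Conversion will equal ladder signal / (ladder signal + unmodified signal). If it is low, we will confirm O2 synthesis with a specific antibody, then remove all five genes by lambda Red recombination. Nanoparticle conjugate from the deletion host retains the native O2 structure.

Is the deletion certain to deliver enough material? No. It improves conversion with more than one carrier, but our construct needs its own measurement, and the evidence for higher total sugar yield is only anecdotal. Persistently low conversion will prompt checks of glycan supply and PglL expression.

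We will retain the parent if most subunits are already modified. Otherwise, we will measure conversion and yield per litre in both strains and proceed with the stronger producer.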